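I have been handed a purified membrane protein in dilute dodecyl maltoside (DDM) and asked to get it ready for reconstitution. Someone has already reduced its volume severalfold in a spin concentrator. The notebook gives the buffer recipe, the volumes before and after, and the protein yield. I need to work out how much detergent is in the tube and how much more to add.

Most people would compare the micelle mass, about 70 kDa, with the cutoff, and so would I have. But that does not predict retention. Dilute DDM passes almost freely through 50 kDa polyethersulfone (PES), yet builds up over 50 kDa regenerated cellulose or 30 kDa PES. A wrong guess could put my free detergent out three- or fourfold.

So I must first find out which device was used. Then I can calculate free DDM as initial × [1 + cf × (n − 1)], where n is the fold concentration and cf describes retention. Near 0.5 mM and up to fivefold, I can try zero for 50 kDa PES and about 0.6 for the other two.

I will multiply by the retentate volume and add bound detergent, usually under two grams per gram of protein. The stock volume I need is (target concentration × mixture volume − amount present) / (stock concentration − target concentration).

These factors rest on little evidence and shift with starting concentration, so I should spin our buffer identically and assay the feed, retentate and filtrate.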